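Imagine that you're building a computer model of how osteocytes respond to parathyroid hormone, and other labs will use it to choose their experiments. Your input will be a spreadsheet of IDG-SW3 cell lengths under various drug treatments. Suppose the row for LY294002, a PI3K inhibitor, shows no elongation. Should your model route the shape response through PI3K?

Don't draw that arrow yet. Had the row been wortmannin, which also inhibits PI3K, you'd have left it out, because these cells elongate despite wortmannin. Every prediction from your model would inherit somebody's choice of reagent.

So ask for those two chemically unrelated drugs to be run together, in separate wells, with the wortmannin replenished. Ask for early and late phospho-Akt too. If either drug lets that signal return, request better dosing. When both keep it off, look at the lengths. If both prevent elongation, draw your arrow. Otherwise, leave it out.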